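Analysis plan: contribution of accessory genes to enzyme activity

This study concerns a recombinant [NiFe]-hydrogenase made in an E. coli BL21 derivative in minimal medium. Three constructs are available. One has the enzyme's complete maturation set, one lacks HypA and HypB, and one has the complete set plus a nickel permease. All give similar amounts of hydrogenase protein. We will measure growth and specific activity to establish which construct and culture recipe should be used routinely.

Constructs will be judged on their nickel response curves, since a ranking at one concentration may not hold at another. Each will be grown in triplicate with 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2 under otherwise identical conditions. Its working dose will be the least nickel that achieves its highest specific activity. We will compare constructs at those doses and report any growth penalty.

The whole range is needed because optima differ between systems for reasons still unresolved. With HypA and HypB, autoinduced Cupriavidus necator soluble hydrogenase in M9 is adequately supplied at 1 µM, with or without a permease, and activity stays flat or declines at 25–100 µM. Under IPTG induction, the regulatory hydrogenase can respond up to 100 µM even when a permease is present.

If our enzyme resembles the soluble one, added nickel will partly restore the construct lacking HypA and HypB, but will not reproduce the permease's advantage. Evidence across laboratories is inconsistent, so the analyst must verify both expectations against the curves.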